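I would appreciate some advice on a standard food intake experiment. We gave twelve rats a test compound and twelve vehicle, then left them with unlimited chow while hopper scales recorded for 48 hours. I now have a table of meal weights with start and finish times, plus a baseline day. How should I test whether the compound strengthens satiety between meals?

Plan to regress each interval on gut contents when the preceding meal ended. The customary interval-to-meal-size ratio overlooks earlier food and cannot separate baseline waiting from delay per gram. Set contents to zero after a long baseline pause. Between meals, reduce their square root by k × elapsed time/2, stopping at zero, then square the result and add the grams eaten. Tune a single k on held-out control intervals. Fit `interval ~ contents * group + (1 | rat)` separately for light and dark. Stronger satiety per gram appears as a steeper slope, though slowed emptying can also produce one.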